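Tests that can be fooled by the same fault will be fooled together, and their unanimity feels like proof.

Consider a mouse engineered to carry an altered gene. DNA blots and sequencing may both indicate success although the targeted chromosome has kept an extra normal copy. Its signal is credited to the other, untouched chromosome. Breeding that second source away lets the unwanted copy show itself.

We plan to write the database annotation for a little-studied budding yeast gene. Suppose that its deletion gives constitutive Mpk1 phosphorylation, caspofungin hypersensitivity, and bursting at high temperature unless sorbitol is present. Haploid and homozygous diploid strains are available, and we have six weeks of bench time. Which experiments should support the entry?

Just as normal DNA has two possible sources in the mouse, stress on a yeast wall can come from poor construction or from too much pressure within. These three phenotypes register either. Cells that cannot let glycerol out show them all, while apparently building a reinforced wall. An entry reading "wall biogenesis" could send later researchers to the wrong process.

The equivalent of breeding away the second source is to shut off glycerol production. Delete both GPD1 and GPD2 in the mutant, since losing just one may not suffice, and see whether the phenotypes subside. Diploids are useful because they lyse more strongly and acquire suppressors less readily. This evidence is less direct than the mouse cross, so also measure intracellular glycerol and time lysis by the wall-digesting preparation Zymolyase, at 150 µg/ml of the 20T grade, against wild-type and no-enzyme controls. Annotate glycerol homeostasis if suppression, high glycerol and slow digestion coincide, and favour wall biogenesis if all three go the other way.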